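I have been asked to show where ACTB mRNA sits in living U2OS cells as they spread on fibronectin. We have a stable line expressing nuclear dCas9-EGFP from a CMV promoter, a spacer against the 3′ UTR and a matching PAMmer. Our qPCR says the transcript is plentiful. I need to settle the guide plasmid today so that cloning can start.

Most people would clone one U6 cassette and start imaging. With CMV making so much dCas9, that could leave my cytoplasm blank. Plentiful ACTB cannot help if most of the protein has no guide and sits in nucleoli.

So I will put six complete cassettes on one plasmid, each with its own U6 promoter, the same spacer, a scaffold and a terminator, plus a separate mCherry marker. I will use Gibson assembly with unique linkers, grow the plasmid in a recombination-deficient strain and verify the cassette count. If I can get a Tet-On dCas9 line, I will also turn the protein down.

About 24 hours after delivering plasmid and PAMmer, I will divide mean cytoplasmic by mean nuclear intensity, subtracting background from both, in about 100 red cells per condition. The ratio should exceed that of a copy-matched non-targeting control. Six is not a proven optimum, so I will compare one and three copies too. Before describing any pattern, I need smFISH colocalization and unchanged actin RNA and protein levels.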